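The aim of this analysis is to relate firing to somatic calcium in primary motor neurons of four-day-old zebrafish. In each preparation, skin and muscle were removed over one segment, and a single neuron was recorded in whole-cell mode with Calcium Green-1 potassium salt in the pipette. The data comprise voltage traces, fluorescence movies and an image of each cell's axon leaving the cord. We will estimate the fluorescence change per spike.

Muscle removal threatens labeling when bath-applied AM dye must reach somata through peripheral motor axons, its presumed route. Such experiments call for skin removal alone and an hour's incubation. Here the pipette filled each soma directly, and anatomy establishes identity, so dissection gives no reason to suspect biased labeling.

We will therefore apply ordinary recording quality criteria and proceed as usual. After background subtraction, we will compute ΔF/F = (F − F0)/F0, averaging ten resting frames for F0. We will regress peak response on spike count within cells and summarize slopes by larva.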